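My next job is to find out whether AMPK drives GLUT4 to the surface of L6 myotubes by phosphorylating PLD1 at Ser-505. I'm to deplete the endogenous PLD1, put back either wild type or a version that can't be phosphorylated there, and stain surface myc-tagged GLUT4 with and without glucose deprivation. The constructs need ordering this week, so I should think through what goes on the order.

Suppose GLUT4 stays inside the mutant cells. I can blame the missing phosphate only if the mutant is still a working lipase. Otherwise I've just repeated the knockdown.

That argues against my reflex choice, S505A. Alanine at this position seems to wipe out basal lipase activity, though the evidence is little more than anecdote. Surface staining alone would never reveal that defect.

Glutamine is the better start. S505Q blocks AMPK phosphorylation, keeps roughly wild-type basal activity in HEK-293 cells, and isn't activated when glucose is removed. I'd still use alanine at any other site, checking its resting activity first.

Since my cells are L6, I'll verify the construct there. I'll sequence all of it, then assay lipase activity in fed myotubes carrying empty vector, wild type or mutant, with a PLD1 blot alongside. After subtracting the vector signal, the two enzymes should agree at equal expression. Then I'll confirm that deprivation phosphorylates and stimulates only wild type.

I'm ordering S505Q, and the GLUT4 staining waits until it passes those checks.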